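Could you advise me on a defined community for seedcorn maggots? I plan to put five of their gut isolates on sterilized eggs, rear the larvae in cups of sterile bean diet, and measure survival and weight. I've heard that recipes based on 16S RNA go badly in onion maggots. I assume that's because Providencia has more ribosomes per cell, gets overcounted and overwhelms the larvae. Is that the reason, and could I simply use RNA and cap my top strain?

The effect is real, but your explanation is only one possibility. Onion maggots given RNA-based proportions survive worse than germ-free larvae, while DNA-based proportions of the same strains give normal survival. Providencia's share is more than doubled in their RNA profiles, and most other common genera shrink. That could reflect rRNA per cell or differences between extraction kits, and it isn't known which profile better tracks cell numbers. The proportions cause the harm, but either excess Providencia or shifts in the minor members could be responsible, so a cap might miss the problem.

Start from DNA instead. Its advantage is established only in onion maggots, and results differ between labs: RNA can enlarge the leading taxon, favour another, or reveal more rare ones. For seedcorn maggots, I would do this.

1. Prepare a few gut pools and take both DNA and RNA from each, with identical lysis.
2. Sequence 16S from both, then compare dominant and rare taxa at matched read depth.
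3. Write a recipe from each profile by scaling your five isolates' shares to 100%. If they agree, make just the DNA mixture. If they disagree, make both.
4. Culture the isolates individually, set them to one density based on plate counts of diet that ordinary larvae are feeding on, and combine by volume. Keep the total dose per egg equal.
5. Rear replicate cups beside natural-community and germ-free cups. A mixture that gives lower survival than germ-free rearing is doing damage.
6. Judge by survival and weight, because good hatch can hide a bad recipe.
7. Keep the mixture that matches the natural community on both measures, taking DNA in a tie. If you get no match, change the ratios or strains and test again.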